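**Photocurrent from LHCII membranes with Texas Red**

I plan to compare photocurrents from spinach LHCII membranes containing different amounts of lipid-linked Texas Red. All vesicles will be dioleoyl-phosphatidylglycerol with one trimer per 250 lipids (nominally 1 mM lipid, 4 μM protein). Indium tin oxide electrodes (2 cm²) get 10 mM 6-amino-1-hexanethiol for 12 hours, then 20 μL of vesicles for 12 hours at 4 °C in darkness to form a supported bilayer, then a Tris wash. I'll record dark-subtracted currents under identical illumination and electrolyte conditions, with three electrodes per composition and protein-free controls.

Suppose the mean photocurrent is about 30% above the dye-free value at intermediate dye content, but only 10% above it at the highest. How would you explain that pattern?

Texas Red absorbs green-yellow light that LHCII captures poorly and can transfer that energy to chlorophyll. A rise followed by a fall therefore invites an explanation in which added antenna capacity is eventually offset by dye self-quenching. That reading assumes equal amounts of LHCII on every electrode.

The recipe does not ensure this. A bilayer covering 2 cm² contains roughly 1 nmol of lipid, whereas 20 μL supplies 20 nmol. The excess would be harmless if deposition stopped at one bilayer, but protein-rich anionic vesicles on amine-treated oxide can leave patches, intact vesicles and stacks. Retention then depends on the surface, the wash and the vesicle preparation, including its content of bulky dye.

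Only 30% more protein could produce the entire peak, and about 15% less than that could produce the decline. Differences of this size are quite plausible for such films. Replicate electrodes cannot remove a loading difference tied to composition, and protein-free controls reveal only the current generated without LHCII. Self-quenching, meanwhile, must compete with fast transfer to nearby chlorophyll, so it need not cause a decline.

The pattern therefore cannot yet be attributed to a dye optimum, because unequal loading could explain it entirely. LHCII should be quantified on each washed electrode, using absorbance near 675 nm (roughly a few thousandths per bilayer) or extracted chlorophyll, and currents normalised accordingly. Comparing photocurrents at 590 and 675 nm on the same electrode provides a loading-independent test of sensitisation. Self-quenching becomes a reasonable explanation only if the downturn survives these corrections.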